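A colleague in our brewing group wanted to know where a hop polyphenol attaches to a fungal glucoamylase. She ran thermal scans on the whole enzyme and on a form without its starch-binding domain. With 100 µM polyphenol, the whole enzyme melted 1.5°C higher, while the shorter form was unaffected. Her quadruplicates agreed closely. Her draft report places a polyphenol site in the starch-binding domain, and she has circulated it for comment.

The assignment is premature. Exposed hydrophobic patches bind many substances weakly, so an ordinary detergent can give an equally small shift that depends on the same domain. Close replicates cannot separate these explanations. The two essential additions are a detergent comparison and a test of saturation.

1. Prepare both enzyme forms at about 7.5 µM in the same buffer and DMSO. Scan each with vehicle, polyphenol, the known ligand acarbose, and 100 µM CHAPS, which is well below this detergent's critical micelle concentration.

2. Scan polyphenol together with saturating acarbose. A shift beyond that of acarbose alone suggests contact outside its pocket, but does not show that the contact is specific.

3. Subtract the matched reference melting temperature from each value, and estimate uncertainty from replicates. If CHAPS and polyphenol follow the same pattern across both forms, the scans cannot establish a site. The evidence on detergents is limited and inconsistent, and one that stabilizes one enzyme may destabilize another. She should measure direction and magnitude on her glucoamylase and borrow no cutoff.

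4. Measure binding by surface plasmon resonance in twofold dilutions from about 200 µM, if soluble, with acarbose as a positive control. Fit R = Rmax × C/(Kd + C), where R is the response at concentration C. For one site, Rmax should be at most the immobilized enzyme response times the polyphenol-to-enzyme molecular weight ratio. A steadily climbing response with an excessive Rmax indicates nonspecific or very weak binding.

5. Check stoichiometry by isothermal titration calorimetry, subtracting dilution heats. Flat, small heats do not rule out weak binding, since a sigmoidal curve needs enzyme well above Kd.

6. Keep the assignment only if binding saturates with reasonable stoichiometry and the two forms support it. If the polyphenol resembles CHAPS and never saturates, the report should describe a domain-dependent interaction with no evidence of a specific site at these concentrations.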